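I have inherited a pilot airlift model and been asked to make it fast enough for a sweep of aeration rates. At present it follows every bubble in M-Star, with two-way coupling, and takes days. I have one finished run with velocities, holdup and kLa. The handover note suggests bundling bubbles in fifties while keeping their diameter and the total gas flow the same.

I need to preserve the push on the liquid too. A parcel of N bubbles exerts N^n single-bubble forces, and M-Star's default has been n = 0.5. Fifty would act like seven, roughly halving circulation, while longer gas retention would leave kLa looking fine.

So I will set the third-law coupling exponent to 1 first, then check velocity, holdup and kLa separately against the finished run. That should preserve the flow at pilot scale. If we move to an industrial vessel, I must recheck stability, because full coupling can overload individual cells.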